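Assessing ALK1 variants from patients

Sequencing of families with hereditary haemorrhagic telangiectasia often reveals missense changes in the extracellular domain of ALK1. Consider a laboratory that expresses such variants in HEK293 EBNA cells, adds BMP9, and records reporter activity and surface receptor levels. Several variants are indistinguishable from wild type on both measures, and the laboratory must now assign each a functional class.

These variants remain unclassified until tested elsewhere. A protein-production line can conceal a defect, perhaps because it folds unstable receptors efficiently. Surface staining in the same line offers no independent reassurance.

Repeat both measurements in endothelial cells, where the disease arises, and in an unrelated non-production line, keeping constructs and timing constant. Derive thresholds from benign and pathogenic controls in each host. A normal classification requires a pass in both, while failure in both indicates damage. Concealment is sparsely documented and its frequency unknown, so this comparison also serves to test for it.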